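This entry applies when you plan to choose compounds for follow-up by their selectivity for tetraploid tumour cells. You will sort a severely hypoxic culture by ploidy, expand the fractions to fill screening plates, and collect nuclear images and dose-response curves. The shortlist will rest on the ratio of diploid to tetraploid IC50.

1. Sort and expand an unexposed culture alongside. In one Ewing sarcoma line, initially normal nuclei of exposed diploids enlarge after 6–10 passages, for reasons unknown, while unexposed diploids stay unchanged. A changing control could distort your shortlist.
2. Measure all four fractions' nuclei after sorting and at plating, because your line needs its own check and early images miss the shift.
3. Measure DNA content if the exposed diploids enlarge, since size cannot establish ploidy.
4. Rank compounds against stable, passage-matched, unexposed diploids, and test unexposed tetraploids before crediting ploidy alone.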